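Dear colleague,

A control that does some of the treatment's work makes the treatment look smaller. Immunologists meet this with a supposedly inactive DNA strand used alongside a receptor blocker. Although it can stimulate cells at lower doses, at high doses it can dampen their responses, so the blocker seems weak beside it.

They meet it again when tracking cells in collagen droplets. Equal attractant inside and outside should give no directed movement, yet cells can drift outward, possibly because collagen binds attractant. Subtracting that drift discards part of the real migration. Now to your plan.

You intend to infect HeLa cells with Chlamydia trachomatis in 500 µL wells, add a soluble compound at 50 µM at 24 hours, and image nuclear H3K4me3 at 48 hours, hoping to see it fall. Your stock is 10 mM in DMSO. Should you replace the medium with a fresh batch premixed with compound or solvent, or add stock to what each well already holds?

Premixing gives even doses, but also gives every well a second treatment. If that pushes toward the result you seek, less room remains for your compound to act. The fresh meal is your inhibitory strand or your outward drift, and you could underrate both the infection and the compound. Unlike the strand, however, it reaches both arms, so the comparison remains fair and choosing another solvent won't help.

Changing medium at 24 hours does partly suppress hypermethylation at 48 in these cells, possibly by restoring iron and α-ketoglutarate. I would therefore take your second route. Withdraw about 100 µL from each well, mix in 2.5 µL of stock or DMSO, return it and rock the plate. This should preserve the phenotype, but needs checking, so keep untouched infected wells and see whether your DMSO wells match them.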